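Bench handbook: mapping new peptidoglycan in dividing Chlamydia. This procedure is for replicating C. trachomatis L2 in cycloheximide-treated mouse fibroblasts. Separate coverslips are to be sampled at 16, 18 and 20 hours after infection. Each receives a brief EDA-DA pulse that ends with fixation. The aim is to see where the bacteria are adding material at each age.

1. Check whether cells stay alive after labeling. During a chase, reusable probe can enter peptidoglycan, so lasting signal need not mean lasting material. These pulses end in fixative, leaving no chase to distort.
2. Pulse every coverslip for the same short time, so that the ages are comparable.
3. Fix immediately to stop synthesis, then click-stain alongside a probe-free control to establish background.
4. Collect z-stacks to capture whole rings. No MreB inhibitor or recovery wells are needed, so score the labeled positions as sites of new synthesis.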